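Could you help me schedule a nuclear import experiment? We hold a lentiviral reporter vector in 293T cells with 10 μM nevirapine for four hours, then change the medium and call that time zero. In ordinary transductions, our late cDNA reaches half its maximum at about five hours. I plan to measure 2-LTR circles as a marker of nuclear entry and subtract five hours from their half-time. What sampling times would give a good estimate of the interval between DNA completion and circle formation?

First establish when the DNA is actually completed. Synthesis can remain suppressed for hours after this pulse, so subtracting five hours could count slow recovery as slow circle formation.

1. Prepare untreated, pulsed and continuously drugged wells, changing the medium in all of them. The last group reveals leakage through the block.
2. Collect DNA at the change, hourly for eight hours, and at intervals through 48 hours. Assay early cDNA, late cDNA and circles in the same extracts.
3. Express each product against a single untreated reference, so that permanent losses remain visible.
4. Compare the pulsed cDNA slope with the initial untreated rise. Expect it to be shallower, especially for late products.

Keep your time zero only if synthesis resumes promptly. Otherwise, estimate the interval from the late cDNA and circle curves in untreated cells. Good reporter expression days later cannot validate the schedule.

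Evidence for slow recovery is limited and its cause is unknown, so a shorter pulse or extra washes are worth testing with these same controls.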